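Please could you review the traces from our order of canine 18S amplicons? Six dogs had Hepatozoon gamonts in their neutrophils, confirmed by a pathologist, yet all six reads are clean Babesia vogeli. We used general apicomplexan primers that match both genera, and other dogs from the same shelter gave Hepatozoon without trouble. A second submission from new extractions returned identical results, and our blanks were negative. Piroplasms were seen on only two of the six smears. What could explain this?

Most likely these dogs carry both parasites, and Babesia is outcompeting Hepatozoon in the PCR. I haven't seen the traces, but Sanger can read cleanly despite a minority template. Both parasites use the brown dog tick, and Babesia is often too sparse to see on smears.

- Run the existing extracts with Hepatozoon-specific 18S primers, such as HepF/HepR, and sequence the products. Include a Hepatozoon-positive shelter dog and a Babesia-only control.
- Confirm Babesia with a specific PCR in the four dogs without visible piroplasms.
- If Hepatozoon still fails, extract from buffy coat to enrich for neutrophils, or use deep amplicon sequencing.

Please tell the treating vet that coinfection is likely, since treatment differs. Any other shelter dogs that read as Babesia should also be retested for Hepatozoon.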